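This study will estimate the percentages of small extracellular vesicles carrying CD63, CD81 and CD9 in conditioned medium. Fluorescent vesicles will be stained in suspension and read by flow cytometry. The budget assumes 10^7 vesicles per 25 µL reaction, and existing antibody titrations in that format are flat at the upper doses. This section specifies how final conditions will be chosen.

A plateau at one volume will not count as complete labeling. Small reactions can lower CD63 positivity roughly fourfold, even with doubled antibody, while sparing CD81 and CD9. Because this may vary with reagents and source, each marker will be tested at 25 and 100 µL, crossing 2.5–20 µg/mL antibody with 2.5 × 10^6 to 10^7 vesicles and gating on concentration-matched isotypes. We will adopt the least expensive condition whose percentage positive does not rise with added volume, added antibody or reduced input.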